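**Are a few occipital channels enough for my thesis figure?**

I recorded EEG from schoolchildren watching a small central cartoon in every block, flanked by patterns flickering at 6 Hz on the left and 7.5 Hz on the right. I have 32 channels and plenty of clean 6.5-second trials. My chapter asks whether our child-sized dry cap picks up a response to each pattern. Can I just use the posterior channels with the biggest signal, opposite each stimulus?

**Best answer**

Yes, those channels are a sensible choice for demonstrating a response.

Choosing by signal size becomes risky when participants are directed to attend left or right and you want the difference. Attention may then act on the stimulus's own side of the head, away from the response maximum, which is why such contrasts call for a scalp-wide cluster permutation test. Your children watched the cartoon in all blocks, so you have no attention contrast to locate.

Trim 0.5 seconds from the start of each trial. The six seconds left contain 36 and 45 full cycles of your tags. Detrend, Fourier transform, average the complex coefficients over trials, and square the magnitude to get evoked power. At your chosen channels, compare each tag with the surrounding bins, leaving out the other tag.

If you attach a p-value, pick the channels on half the trials and test on the rest, since picking a maximum also favours noise. A spectrum with sharp peaks at the flicker rates, beside a scalp map, will make your point.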